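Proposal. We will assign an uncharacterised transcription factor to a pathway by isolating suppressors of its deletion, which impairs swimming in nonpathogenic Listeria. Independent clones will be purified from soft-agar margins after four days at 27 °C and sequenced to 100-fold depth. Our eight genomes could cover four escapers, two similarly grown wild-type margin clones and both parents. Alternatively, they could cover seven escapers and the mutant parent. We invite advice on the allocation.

Review. Many readers would fear false variant calls, but that depth on purified clones makes them a minor concern. My concern is that the criterion for success, getting ahead of one's neighbours, applies with or without the deletion. A criterion like that enriches all-purpose improvements together with specific remedies. More replicates strengthen the evidence that a gene was selected while leaving the reason unknown.

Here the all-purpose improvement would be quicker migration through agar. If it arises mainly through one gene, and suppression through several, seven escapers could make a persuasive case for placing the factor in the wrong pathway.

I recommend the first allocation. Four days can be enough to select mutations in motile wild-type Listeria, so even a gene altered in every escaper may represent adaptation to the assay. The evidence for this is modest, but the second design could not detect it at all. Match medium, temperature, lighting and duration, and sample the wild-type margins even if they look unremarkable. Remove each parent's variants, compare backgrounds gene by gene, and class overlaps as probable adaptations. Base the provisional assignment on the operon or pathway where the deletion-specific changes gather, and test it by rebuilding those alleles in the unselected mutant.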